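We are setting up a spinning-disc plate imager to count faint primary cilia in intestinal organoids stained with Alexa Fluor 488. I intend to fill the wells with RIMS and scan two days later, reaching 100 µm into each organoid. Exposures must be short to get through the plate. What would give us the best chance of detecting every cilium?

Alexa Fluor 488 loses brightness in iohexol, so RIMS costs you signal before scanning begins. Try lower-iohexol OPTIClear, which reduces that loss: 32% iohexol, 25% 2,2′-thiodiethanol and 20% N-methylglucamine (w/v in water, pH 7–8 with HCl). Incubate for at least six hours at 37 °C and scan in it.

Its benefit in organoids is unconfirmed, so scan spare wells in buffer, then in each medium after two days, using identical settings. Choose OPTIClear if cilia at 100 µm rise further above background, and retain RIMS if it matches that.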